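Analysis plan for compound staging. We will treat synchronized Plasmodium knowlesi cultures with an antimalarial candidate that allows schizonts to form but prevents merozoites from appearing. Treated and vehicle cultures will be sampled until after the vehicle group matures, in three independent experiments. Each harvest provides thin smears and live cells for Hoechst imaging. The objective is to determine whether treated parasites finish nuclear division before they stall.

Plasmodium segregates chromosomes within an intact envelope, so an undivided nucleus can show several DNA spots. Counting these as nuclei could conceal a nearly complete block of the final division.

We will therefore report Giemsa nuclei and Hoechst foci separately, scoring 100 schizonts per stain, condition and experiment. Both counts will share bins, with the highest set from mature controls to require the final division. The stains should roughly agree in segmented controls. If treatment empties that bin by Giemsa alone, we will provisionally infer failed division. This comparison has little validation and Giemsa can merge neighbors, so confirmation will require envelope imaging.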